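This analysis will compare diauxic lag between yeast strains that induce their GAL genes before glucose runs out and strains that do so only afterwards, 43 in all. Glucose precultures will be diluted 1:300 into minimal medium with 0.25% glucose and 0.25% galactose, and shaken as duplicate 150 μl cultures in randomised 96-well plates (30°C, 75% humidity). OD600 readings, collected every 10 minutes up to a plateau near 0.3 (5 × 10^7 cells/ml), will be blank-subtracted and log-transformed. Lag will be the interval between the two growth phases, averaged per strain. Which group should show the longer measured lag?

A cell transferred from the glucose preculture starts with its GAL genes largely off. After a 1:300 dilution it divides several times on fresh glucose, so differences in recovery from the preculture mostly affect when growth begins, well before the interval of interest. As glucose falls, an early-inducing cell makes galactose permease and the Leloir enzymes while it still has fuel to pay for them. When glucose disappears, it can switch with only a brief slowdown. A late-inducing cell loses its main energy supply first and must build the same machinery using reserves and slow respiration, which can take hours.

One concern is that the culture is thickening during this switch, and optical density eventually stops tracking cell number. A plate reading of 0.3 corresponds to roughly 0.7 over a centimetre, so some compression near the plateau is possible. However, glucose runs out well below that final density, and at broadly similar densities in both groups because they receive the same sugar. Smooth compression would slightly lower the second growth rate, but could neither create a pause followed by recovery nor erase one. Reversing the comparison would take a distortion worth hours that affected the groups differently, which is implausible here.

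The best-prepared cells may also pass through the transition so smoothly that two phases are hard to distinguish. Those curves should be scored as having near-zero lag, since discarding them would understate the contrast, although it would be unlikely to reverse it.

The strains that induce GAL genes only after glucose runs out should show the longer measured lag, with a deeper and broader trough in growth rate. Early inducers should show a short pause or almost none.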